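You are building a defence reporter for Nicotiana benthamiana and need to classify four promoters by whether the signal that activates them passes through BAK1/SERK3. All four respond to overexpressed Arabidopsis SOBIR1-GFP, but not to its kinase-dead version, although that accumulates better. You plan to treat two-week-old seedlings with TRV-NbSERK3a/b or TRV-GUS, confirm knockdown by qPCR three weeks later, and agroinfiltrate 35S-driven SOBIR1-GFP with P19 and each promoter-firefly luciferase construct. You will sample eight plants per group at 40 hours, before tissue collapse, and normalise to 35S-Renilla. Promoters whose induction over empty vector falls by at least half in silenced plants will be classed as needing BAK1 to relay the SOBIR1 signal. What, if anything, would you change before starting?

Start with what the comparison assumes. You supply SOBIR1, remove BAK1 and measure what comes out. A fall in output shows a failure of relay only if the silenced leaves contain a comparable amount of SOBIR1.

Could viral infection itself alter the promoters? It could, but TRV-GUS covers that. Silencing BAK1 may also change leaf growth and the response to Agrobacterium, but Renilla and the empty vector comparison within each group should absorb much of the difference in delivery and background. Sampling before collapse limits distortion from cell death, and eight plants is reasonable for a twofold effect. Incomplete silencing could hide dependence, though your qPCR will expose a poor knockdown.

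Now consider the kinase-dead protein. Its failure to activate the promoters argues against a simple overexpression artefact. Its greater accumulation, however, tells you that the same promoter does not guarantee the same amount of SOBIR1. If signalling promotes turnover, silencing BAK1 might raise SOBIR1 levels, which would make a loss of induction more convincing. But BAK1 is also a physical partner, and losing a partner can destabilise a protein. All four reporters might then fall simply because there is less SOBIR1 to activate them.

Would anything in your design reveal that? The qPCR measures SERK3 transcripts, and Renilla is a soluble enzyme whose abundance says little about the stability of a membrane kinase. Neither measures the input on which your classification rests.

I would therefore keep the design and add one measurement. Take extra discs from the same infiltrated patches at 40 hours and run a quantitative anti-GFP immunoblot for full-length SOBIR1-GFP, normalised to total protein, in both groups. Apply your halving rule if the silenced plants contain about as much as the controls or more, and leave a reduced response unclassified if they contain clearly less. Loss of SOBIR1 is only a risk, and its level may well hold up, but I am confident that you need this measurement to claim that BAK1 relays the signal.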